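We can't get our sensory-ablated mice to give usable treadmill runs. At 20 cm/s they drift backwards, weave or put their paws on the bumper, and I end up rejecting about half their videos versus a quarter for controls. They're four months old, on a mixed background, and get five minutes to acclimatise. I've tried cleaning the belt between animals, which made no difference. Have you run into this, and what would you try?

My best bet is that 20 cm/s is too fast for untrained mice, especially with a sensory deficit. Even your controls are struggling.

1. Train both groups for five to ten minutes daily for three to five days, starting at 5 to 10 cm/s, after 30 minutes in the room.
2. Record everyone at 10, 15 and 20 cm/s in short bouts with rests, aiming for ten consecutive strides. Compare littermates at matched speeds.
3. If only the ablated mice still weave at low speed, check beam walking and DRG parvalbumin staining, since the ablation may include proprioceptors. If your driver is Trpv1-Cre, include thoracic DRGs and back muscle spindles, because it can hit back proprioceptors while lumbar counts look normal. Whether that affects gait is uncertain.

Score drifting, weaving and rejection rates blind, because you may be discarding the phenotype. If the treadmill still fails, film voluntary runway crossings and adjust for speed.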